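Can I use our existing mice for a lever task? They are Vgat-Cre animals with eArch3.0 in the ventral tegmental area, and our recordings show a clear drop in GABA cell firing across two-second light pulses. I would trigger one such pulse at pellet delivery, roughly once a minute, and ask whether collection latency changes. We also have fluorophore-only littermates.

Yes, go ahead, and compare latencies with littermates given identical light. Arch becomes risky when these cell bodies need minutes of unbroken inhibition, because it can lose its hold within a minute. For that job I would pick eNpHR3.0, which can keep working for 30 minutes at around 10 mW. Evidence there is modest and labs report differing outcomes, so record across the whole exposure if you ever try it. Your pulses last only two seconds, with long gaps, and you have already verified suppression for that duration.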